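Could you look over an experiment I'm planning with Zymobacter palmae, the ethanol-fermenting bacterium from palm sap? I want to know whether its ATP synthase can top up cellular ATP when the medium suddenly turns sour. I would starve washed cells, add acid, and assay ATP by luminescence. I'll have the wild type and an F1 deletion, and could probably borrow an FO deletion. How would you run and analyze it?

Most people would begin by subtracting the F1 deletion and crediting what remains to the synthase. That requires the mutant to make ATP normally by other means. In starved Zymomonas mobilis ZM4, the assumption is doubtful: the F1 deletion is unresponsive to acid, yet also gives only a weak fold rise with glucose, which yields ATP by glycolysis. The FO deletion there still responds to both. Whether Zymobacter behaves similarly isn't established, so build the check into your experiment.

Borrow the FO strain and starve all three identically. The ZM4 conditions are a starting point to try: three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, plus 2 mM magnesium sulfate. Give matched aliquots acid or 5 mM glucose, and confirm that your wild type responds to the sugar.

Compare absolute ATP per biomass before and after glucose. A lesser increase to a lower level exposes an impaired blank, though a normal increase doesn't validate one. Leave both mutants unsubtracted, and call any acid response that requires F1 consistent with synthase activity.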